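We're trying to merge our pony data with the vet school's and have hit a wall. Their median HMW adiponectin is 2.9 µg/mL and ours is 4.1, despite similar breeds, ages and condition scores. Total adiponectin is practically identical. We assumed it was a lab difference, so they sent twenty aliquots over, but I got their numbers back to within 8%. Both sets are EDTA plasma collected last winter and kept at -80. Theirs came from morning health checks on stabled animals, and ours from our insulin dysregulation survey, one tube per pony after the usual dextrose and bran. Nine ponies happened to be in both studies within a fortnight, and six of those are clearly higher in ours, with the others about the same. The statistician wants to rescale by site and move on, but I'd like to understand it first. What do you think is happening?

I think the dextrose and bran is the likeliest explanation. Your ponies were sampled after a glucose challenge and theirs were not, and your aliquot exchange has largely cleared the assay. That meal can raise HMW adiponectin enough within two hours to explain your whole gap, with little change in total. Some animals show no rise, which fits only six of the nine being higher.

First, check your sampling times, who finished the feed and whether the vet school's ponies had eaten breakfast. Then confirm it by bleeding six to eight ponies before the meal and at your usual sampling time, ideally including some of the six. Run the pairs on one plate. A second morning without the meal controls for time of day, and serially diluting a few pairs helps distinguish a real rise from interference in fed plasma.

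If nothing rises, compare collection procedures, especially the delay before spinning, because exchanging frozen aliquots doesn't test what happened before freezing.

I wouldn't rescale by site. Site and feeding state are completely confounded, and one factor would overcorrect some ponies and undercorrect others. Adjusting for your insulin results is unlikely to help, because neither insulin status nor the size of the insulin response reliably predicts the rise. Pool the total adiponectin, accounting for the nine shared ponies, and analyse HMW separately as resting and post-challenge. If you need a single HMW dataset, collect resting samples in the matching season.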